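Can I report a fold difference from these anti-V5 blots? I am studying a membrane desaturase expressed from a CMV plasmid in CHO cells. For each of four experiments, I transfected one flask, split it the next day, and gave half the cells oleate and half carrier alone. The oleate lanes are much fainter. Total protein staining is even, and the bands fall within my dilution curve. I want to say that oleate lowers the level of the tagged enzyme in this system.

**Best answer:** Most people would start by normalizing each band to total protein and dividing treated by control, and that is the right analysis here.

A strong band and a faint band from one backbone need more care when they represent different coding sequences. A vector can limit one sequence much more than a related one, making the protein itself look hard to express. In that situation, you would compare both in a second vector with a different 5′ untranslated region before blaming either protein.

Your lanes, however, come from a single transfected flask. They share the coding sequence as well as the vector, so there is no second insert for the backbone to favor. Your question requires no recloning.

For each experiment, calculate (V5/total protein with oleate) divided by (V5/total protein with carrier). Take the logs of the four ratios, calculate their mean and its confidence interval, and convert back to a fold change. Report that as the effect of oleate on the tagged enzyme, naming the construct and cells. Whether synthesis or degradation changed is a separate question.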